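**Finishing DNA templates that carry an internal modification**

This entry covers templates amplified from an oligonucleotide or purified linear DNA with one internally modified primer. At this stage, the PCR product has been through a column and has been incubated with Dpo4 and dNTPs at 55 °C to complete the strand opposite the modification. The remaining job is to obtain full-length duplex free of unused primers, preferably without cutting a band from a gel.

The tube still contains dNTPs and a polymerase that works at 37 °C. Cooling it for Exonuclease I digestion lets primers pair weakly, and Dpo4 can extend them into dimers that resist this single-strand-specific nuclease.

1. **Column-purify straight after the 55 °C incubation.** This removes polymerase and dNTPs, whereas brief heating spares Dpo4. Skip to step 3 only if SYBR Gold-stained denaturing PAGE showed no primers after PCR, since columns can let primers through.
2. Add ThermoPol buffer to 1X, because digestion needs magnesium.
3. Digest the primers with 0.5 µl Thermolabile Exonuclease I per 100 µl for 4 minutes at 37 °C.
4. Keep the tube on ice while the block heats, then inactivate the nuclease for 1 minute at 80 °C.
5. Remove digestion products on a column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.
6. Inspect undigested and digested aliquots on native and denaturing gels, because this advice rests on one laboratory's qualitative experience. A new intermediate band calls for gel purification or a fresh preparation.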